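When does a weak average mean that few cells took part? In cultures given several premixed plasmids, many cells showing one marker fail to express the full set, and nobody knows why. Treating them all as complete understates what a complete cell produces. Unmeasured gaps in coverage can pass for weak biology.

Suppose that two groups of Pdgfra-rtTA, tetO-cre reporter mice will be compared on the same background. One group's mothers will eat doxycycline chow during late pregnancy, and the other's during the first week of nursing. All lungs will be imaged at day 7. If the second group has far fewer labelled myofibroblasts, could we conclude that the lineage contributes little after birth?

The comparison presumes that equal supply gives equal reach, whereas a group with more untouched cells will seem to contribute less. The chow resembles the plasmid mixture, and the labelled count resembles the diluted output, although the mechanisms differ.

Maternal chow works well before birth. Afterwards the drug must travel in milk, probably in inadequate amounts, and labelling is reportedly much poorer, by an unmeasured margin. As an illustration, a lineage making 90% of myofibroblasts would seem to make 18% if only a fifth were marked. The proposed conclusion would therefore be unsafe.

Keep chow for the prenatal group. In the postnatal group, give every pup 100 mg/kg doxycycline intraperitoneally at birth, and then feed its mother 625 mg/kg chow until day 7. A 1.4 g pup needs 14 µL at 10 mg/mL. Measure the labelled fraction of PDGFRα-positive cells in both groups before comparing their contributions.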